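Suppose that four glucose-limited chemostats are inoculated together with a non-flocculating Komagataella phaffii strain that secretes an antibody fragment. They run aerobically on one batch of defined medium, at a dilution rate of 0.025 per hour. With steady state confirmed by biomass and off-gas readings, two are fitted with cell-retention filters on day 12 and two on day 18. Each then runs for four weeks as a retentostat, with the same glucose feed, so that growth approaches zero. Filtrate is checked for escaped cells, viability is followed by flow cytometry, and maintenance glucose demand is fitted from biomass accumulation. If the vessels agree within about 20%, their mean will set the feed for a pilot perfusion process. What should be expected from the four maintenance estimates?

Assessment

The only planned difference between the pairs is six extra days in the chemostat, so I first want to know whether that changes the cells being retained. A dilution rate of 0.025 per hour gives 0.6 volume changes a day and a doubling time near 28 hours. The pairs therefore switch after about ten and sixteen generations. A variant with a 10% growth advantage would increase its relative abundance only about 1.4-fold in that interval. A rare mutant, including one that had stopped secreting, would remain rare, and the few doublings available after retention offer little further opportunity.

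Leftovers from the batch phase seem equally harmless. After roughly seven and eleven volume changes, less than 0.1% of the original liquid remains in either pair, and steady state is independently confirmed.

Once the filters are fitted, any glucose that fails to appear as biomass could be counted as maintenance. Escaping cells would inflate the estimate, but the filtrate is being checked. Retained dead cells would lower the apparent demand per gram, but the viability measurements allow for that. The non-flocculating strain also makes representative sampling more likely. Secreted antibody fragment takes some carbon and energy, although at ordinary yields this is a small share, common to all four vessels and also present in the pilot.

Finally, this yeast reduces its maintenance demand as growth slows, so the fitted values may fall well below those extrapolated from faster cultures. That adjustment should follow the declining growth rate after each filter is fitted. Will both pairs make it equally well, though? My calculations cover mutants and leftover medium, and the steady-state readings describe cells at their present glucose supply. None of them tests the ability to adapt to a scarcer one.

Nothing in the set-up tells me whether six days alters that ability, or in which direction. The answer comes from what has been measured experimentally. In producing K. phaffii, a stay this much longer in a slow chemostat tends to leave retentostat maintenance nearly twice as high, with poorer viability and biomass yield. The cause is unknown and the evidence is thin. Comparing the pairs' viable biomass curves at equal times after filter fitting would reveal it.

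I therefore expect, with moderate confidence, two groups of estimates, with the day 18 pair higher by well over 20%. I would fit all four filters on day 12 and give the pilot the same chemostat duration. If the staggered schedule has already been run, the pairs should be analyzed separately, because their mean could describe neither.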